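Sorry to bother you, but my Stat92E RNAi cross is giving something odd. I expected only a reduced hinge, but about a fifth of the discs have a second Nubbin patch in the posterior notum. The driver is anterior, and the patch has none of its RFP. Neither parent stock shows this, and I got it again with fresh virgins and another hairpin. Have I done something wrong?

I doubt you've done anything wrong. With two hairpins, a repeat cross and clean parents, this looks like a real notum-to-wing transformation, and partial penetrance is normal for those.

My best bet is excess Upd. JAK/STAT restricts expression of its own ligand in the wing disc, so anterior Stat92E knockdown raises upd. The depleted cells can't respond, but their posterior neighbours can, enough to switch from notum to wing. That would explain the missing RFP.

Start with 10xSTAT-GFP and an upd in situ, including early third instar discs, as the trigger may be gone by wandering. Expect stronger anterior upd and higher posterior GFP than in the same regions of control discs. To test the cause, see whether dome RNAi gives the patch too, then add dominant-negative Dome, which traps Upd and should suppress it. Use a hairpin against the intracellular region so it spares the trap. If you just want local inhibition, use the trap alone, though its block may be milder.

Alternatively, the patch may descend from cells that expressed the driver earlier, so cross in G-TRACE and stain for Nubbin and either Ci or En. Less likely is an effect of the driver in the outcrossed background, which a neutral hairpin will test. If Upd doesn't fit, check cleaved Dcp-1 and Mmp1 for stress, and look for altered Wg or reduced EGFR signalling, which normally maintains notum identity.

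Keep temperature and crowding constant, and score 50 or so discs per genotype. Check the adults and open any uneclosed pupae too, since they may have wing tissue on the thorax.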